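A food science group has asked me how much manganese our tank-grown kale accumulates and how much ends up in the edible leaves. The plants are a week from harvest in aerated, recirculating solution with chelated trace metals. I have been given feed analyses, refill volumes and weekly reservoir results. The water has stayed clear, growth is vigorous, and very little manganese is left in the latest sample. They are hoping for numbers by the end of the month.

It is tempting to credit the kale with everything the reservoir lost, but I could overstate its manganese twofold or more. Sometimes a crop contains the full amount, and sometimes most is never found. Clear water, vigorous growth and chelation cannot tell me which applies. Why systems differ is unsettled, so I need to check our own plants.

The essential job is to book tissue analysis. At harvest I will take whole plants and obtain a dry weight and manganese concentration for young leaves, mature leaves, stems and roots. Kilograms times mg/kg gives the milligrams in each part. All four together give accumulation, and the two leaf fractions give the edible amount. Picking only tender new leaves would probably bias me low, as older ones can be several times richer.

Then I can compare the crop total with inputs minus what remains dissolved. If there is a gap, I will call it unexplained, since the roots have already been counted.

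Until those results arrive, I can offer only undiscounted depletion as a whole-crop maximum. It should not go into a food composition table.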